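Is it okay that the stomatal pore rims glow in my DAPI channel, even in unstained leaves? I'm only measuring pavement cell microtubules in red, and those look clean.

Yes, that's normal, and it won't affect your microtubule measurements if the red channel is clean. The cuticular ledges and walls around the stomatal pore contain phenolic compounds that fluoresce blue under UV or 405 nm light. Seeing the same glow in unstained leaves shows that it belongs to the tissue, so there's no need to quench it or change your preparation.

A few small habits are useful as you carry on:

- If you haven't already, image one unstained leaf without the red marker at your usual red settings, and keep it as your background control.
- If you don't need the DAPI channel, leave it off to save time and spare live cells the violet light. If you do need it, acquire it sequentially, after the red.
- Draw your measurement regions inside the pavement cells, since neighboring guard cells have bright radial microtubule arrays that could skew orientation or density values.

If the blue channel appears in a figure, just note in the legend that the pore rims are autofluorescent.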